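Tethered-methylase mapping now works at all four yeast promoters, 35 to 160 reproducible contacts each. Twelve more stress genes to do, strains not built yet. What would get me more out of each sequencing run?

I'd multiplex more libraries at lower depth, using your four working datasets to set the limit. Downsample each to 50, 25 and 10 percent, call contacts again, and find the lowest depth that retains about 90 percent of the reproducible ones. Add a margin for weaker viewpoints, and spend the savings on a third biological replicate, which usually buys more than extra depth.

- Choose insertion sites with nuclear pores in mind. In budding yeast, an array within about 3 kb of a pore attachment site can detect several-fold fewer distant contacts, probably because anchored chromatin moves less. For broad discovery, aim about 7 to 9 kb from the nearest Mlp1 peak, checking both directions, or stay at 2 to 3 kb for only the closest partners. These distances are rough, so see whether your four counts fit, and try both positions at one gene before building the rest.

- Share the controls. Build all twelve strains from one parent carrying the integrated methylase, so one set of no-array replicates serves every viewpoint in a batch. Each stress still needs its own controls, because induction changes accessibility and therefore background methylation.

- Balance the pool. Use unique dual indexes, quantify by qPCR and remove adapter dimers. Twelve genes in two conditions with three replicates make 72 libraries before controls, so a shallow run to rebalance them is worthwhile.

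- Screen before sequencing. A methylation-sensitive digest with qPCR at one site near the array and two distant sites catches failed tethering and high background cheaply. Check array length in the same cultures.

- Keep reads short if you're counting fragments. Single reads of 50 to 75 bases map most of the yeast genome, though longer paired reads help near repeats. If all reads begin with the same adapter bases, remove or stagger them so you need less PhiX.

If downsampling shows that contacts are still rising at full depth, keep the depth and try a weaker methylase induction to reduce background. Targeted capture becomes attractive once you have a fixed set of partners to follow across many conditions, but it gives up discovery.

Keep one viewpoint per strain and keep samples separate until they're indexed. A methyl mark doesn't record which array it came from, and a strain barcode won't be linked to the marked fragments.

Since the strains aren't built, standardise the array size and, where possible, its distance from both the promoter and the nearest pore site. Confirm that each tagged gene still induces. Include one of your original four in every batch as a benchmark.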